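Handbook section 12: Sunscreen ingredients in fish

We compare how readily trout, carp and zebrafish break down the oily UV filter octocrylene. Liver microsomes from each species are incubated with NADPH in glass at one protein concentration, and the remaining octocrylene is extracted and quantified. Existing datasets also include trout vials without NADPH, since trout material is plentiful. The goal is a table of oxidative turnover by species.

1. Run every species with and without NADPH. Non-metabolic loss can vary between preparations by tens of percentage points, even in glass at equal protein. Evidence is limited, so measure it for each fish.
2. Calculate 100 × (parent without NADPH − parent with NADPH) / starting parent within each species, so that its own background cancels.
3. Quantify metabolites when background or scatter rivals that difference, because depletion is then unreliable.
4. List existing carp and zebrafish results as parent recovered, with metabolism undetermined. Give no interim estimate, since the trout control could create all their apparent turnover.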